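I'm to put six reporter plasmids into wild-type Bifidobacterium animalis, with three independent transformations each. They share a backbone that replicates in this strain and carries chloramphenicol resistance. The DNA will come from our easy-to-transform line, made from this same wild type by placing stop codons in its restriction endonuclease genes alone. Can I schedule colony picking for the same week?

The obvious worry is that the plasmids won't be maintained, but the backbone replicates here.

What could wreck the timetable is making DNA in one strain for use in another, since cells may destroy molecules marked differently from their own. A fellow Bifidobacterium can be a worse source than dam⁻ dcm⁻ E. coli, probably because mismatched methylation invites additional cutting. I'd then have empty plates on picking day.

But that takes a mismatch. My donor is the recipient with only its endonucleases disabled, so its methyltransferases and specificity genes still produce the wild type's own pattern. I'll use its DNA directly, at 250 ng per 100 µL of cells. That means eighteen electroporations on Monday, 2.5 hours of anaerobic recovery, and picking on Wednesday or Thursday.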